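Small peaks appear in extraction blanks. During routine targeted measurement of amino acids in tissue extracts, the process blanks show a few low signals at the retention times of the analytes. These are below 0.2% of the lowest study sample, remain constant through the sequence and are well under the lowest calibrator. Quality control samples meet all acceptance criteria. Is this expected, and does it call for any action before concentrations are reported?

Yes, this is expected, and no corrective action is needed before reporting. Amino acids are common trace contaminants from skin, dust, reagents and labware, so a sensitive method will often detect them in process blanks.

At less than 0.2% of the lowest study sample, the contribution is negligible compared with normal analytical variation. Its constancy through the sequence points to a steady background rather than carryover, and the passing quality controls support the validity of the run. The usual acceptance limit for a blank is 20% of the response at the lower limit of quantification, so record that comparison, or your own procedure's equivalent, with the batch.

Report the concentrations without blank subtraction. A suitable note would be: "Trace signals in process blanks were below 0.2% of the lowest study sample, and no correction was applied." Keep the blank areas as a baseline, since a rise in a later batch is a useful early sign of a contaminated reagent.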